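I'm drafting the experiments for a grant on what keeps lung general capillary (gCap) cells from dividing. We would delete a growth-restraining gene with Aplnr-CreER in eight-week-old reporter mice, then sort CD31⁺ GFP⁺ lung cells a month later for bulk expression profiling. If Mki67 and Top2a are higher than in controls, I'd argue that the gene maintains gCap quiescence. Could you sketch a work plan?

Build the plan around finding where the dividing cells are. In mouse lung, Aplnr-CreER acts mostly in gCap cells but also in a small arterial and venous minority. That minority can dominate a phenotype: deleting Lats1/2 with this driver produces mostly venous lesions. Your bulk result alone could not distinguish capillary proliferation from growth in larger vessels.

First, collect mutant and control reporter lungs at the same age and after the same tamoxifen treatment. Stain for Ki67 and GFP, and identify veins and arteries by anatomy together with Slc6a2 and αSMA. Score proliferation and lesions separately in each vessel type.

Second, describe the sorted material as gCap-enriched Aplnr-lineage endothelium. Don't offer Gpihbp1 or Npr3 as proof of purity, since labeled venous cells share them.

Third, try adding CD157⁻ and Kit-high gates. Validate purity and yield in both genotypes, because Kit-high selection may lose activated gCap cells.

In the grant, make increased Ki67 among labeled capillary cells the primary endpoint, and rest the claim of gCap quiescence on that count.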